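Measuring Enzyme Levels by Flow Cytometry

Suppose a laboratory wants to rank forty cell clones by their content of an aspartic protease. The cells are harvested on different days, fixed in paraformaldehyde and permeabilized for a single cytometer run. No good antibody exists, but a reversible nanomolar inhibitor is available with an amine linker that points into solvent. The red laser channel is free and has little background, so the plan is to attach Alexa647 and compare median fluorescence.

Select the dye for binding first, and arrange the cytometer panel around it. A fluorophore is about as large as the inhibitor and behaves as part of the ligand, even on an exposed linker. Exchanging dyes can shift potency a hundredfold, and a quiet channel is useless if the probe leaves during washing.

Begin with a sulfonated rhodamine, preferably Alexa488. This preference rests on narrow experience with BACE1, and some rhodamines also impair binding, so assay the conjugate beside its parent inhibitor. Include probe-only wells to reveal dye fluorescence in the activity readout.

Next, estimate the occupied fraction as c/(c + Kd), where c is free probe concentration and IC50 is only a rough substitute for Kd. At 200 nM probe, a Kd of 5 nM fills nearly every site, whereas 500 nM fills under a third before the first spin.

Finally, stain fixed and unfixed aliquots together, since a weak probe can label live overexpressing cells yet fail after fixation. Rank the clones only once unlabeled inhibitor is shown to block the fixed-cell signal.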